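Dear student,

It would be easy to conclude, from rats dosed under anesthesia, that activating spinal astrocytes does nothing to touch sensitivity. Yet the same drug makes male rats hypersensitive when they receive it awake. Touch and movement in the first minutes probably decide whether pain synapses strengthen, and an anesthetized animal supplies little of either.

More generally, a tidy preparation can omit the very input that gives a factor its effect. With that in mind, I turn to your plan.

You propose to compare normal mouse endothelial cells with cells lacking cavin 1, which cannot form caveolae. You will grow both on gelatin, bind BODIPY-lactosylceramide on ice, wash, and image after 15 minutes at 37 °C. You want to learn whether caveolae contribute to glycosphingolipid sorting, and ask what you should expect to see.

Your cells, like the sleeping rats, would be spared the relevant input, here a continuing supply of lipid. I suspect that the lines will look alike, and that you would dismiss caveolae too soon. The match is loose in one respect: the rats need their input in the first minutes, while your cells may need hours of it.

Fibroblasts lacking caveolin 1 can look normal at 15 minutes, probably because faster routes dominate, yet divert lipid to lysosomes after sustained loading. Findings vary among laboratories, and your cells and mutation are different, so you must check.

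Leave 5 µM albumin-complexed probe on for 3 hours at 37 °C, then chase for 1 hour and measure overlap with LysoTracker. Merely extending the chase adds no lipid. Keep your short protocol as the control expected to match, and vary concentration and loading time separately to find where, if anywhere, the lines diverge.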